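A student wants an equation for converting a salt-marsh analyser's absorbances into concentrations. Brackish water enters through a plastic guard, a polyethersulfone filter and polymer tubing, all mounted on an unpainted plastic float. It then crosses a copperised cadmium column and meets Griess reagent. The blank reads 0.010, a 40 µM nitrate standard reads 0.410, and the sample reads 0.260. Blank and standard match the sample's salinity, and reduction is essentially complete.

The only copper component is the column coating, which should stay metallic because cadmium corrodes preferentially. Copper at an intake can suppress colour in brackish samples, probably through Cu(I) attacking the diazonium intermediate, but this intake releases none. Ordinary calibration therefore applies.

Nitrate becomes nitrite, nitrite yields dye proportionally, and absorbance follows dye concentration, so A = A(blank) + kC. Sample and standard share the same k, which is (0.410 − 0.010)/40 = 0.010 per µM.

Hence C = (0.260 − 0.010)/0.010 = 25 µM nitrate plus nitrite. Subtract separately measured nitrite to obtain nitrate alone.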